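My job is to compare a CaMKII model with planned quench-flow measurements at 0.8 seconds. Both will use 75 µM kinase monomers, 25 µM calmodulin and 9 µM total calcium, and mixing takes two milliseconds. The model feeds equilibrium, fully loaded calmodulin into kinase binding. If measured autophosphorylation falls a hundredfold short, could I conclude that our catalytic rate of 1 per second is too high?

Mixing delay won't explain it, since two milliseconds is negligible here. But I would be blaming the last step of a chain while assuming that the first is already complete. If that first step needs several scarce ligands on one molecule, incomplete assembly can masquerade as slow chemistry.

My calmodulin probably spends this interval mostly empty or half loaded, with its quick N-lobe rarely full alongside its slow C-lobe. I might slash a perfectly good catalytic constant.

With so little calcium and time, equilibrium loading can exceed lobe-resolved simulations by 100-fold or more, even after the severalfold penalty for letting only full calmodulin bind. That is only a difference between models, but it could cover my entire discrepancy.

I'll keep the catalytic rate and model all nine loading states kinetically, free and bound, with calcium conserved. Complexes with one loaded lobe will phosphorylate 10 to 20 times slower. Once I've checked that full species stay within 2.25 µM, I'll compare that prediction with the measurements.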